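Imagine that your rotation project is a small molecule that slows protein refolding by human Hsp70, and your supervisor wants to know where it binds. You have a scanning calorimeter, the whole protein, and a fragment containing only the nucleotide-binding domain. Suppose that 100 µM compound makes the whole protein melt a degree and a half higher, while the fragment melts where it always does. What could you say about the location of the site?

Most of you want to say that it lies in the missing piece. But the ordinary detergent CHAPS does the same thing to Hsp70. It adds a degree or two to the whole protein and nothing to that fragment. Perhaps it makes nonspecific contacts with the missing piece. A real, weak site could look identical, so those melts can't give you an address.

Here is what you do. Give each construct four treatments: vehicle, your molecule, a known ligand such as ADP, and CHAPS at your molecule's concentration. Labs don't all get the same result with detergent, so you need to see the size and direction of its shift for yourself. Use 7.5 µM protein and 100 µM additive, keep the buffer identical, with 1% DMSO throughout, and run triplicates. From every melting temperature, subtract that construct's vehicle value.

Now compare. Does CHAPS copy your molecule? Then the location is open. Hang on to the molecule, though, because the compound PES has this very pattern and still modestly inhibits refolding. Does CHAPS do nothing, or push the other way? Then the missing piece stays on your shortlist.

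Whichever you see, ask next whether binding saturates. Put each construct on a surface plasmon resonance chip, confirm with your known ligand that it binds, and inject twofold dilutions of your molecule from 200 µM, if it dissolves that well. You want a plateau. For a single site, it should be no higher than the immobilized protein response times the compound's molecular weight divided by the protein's. With 6,000 response units of a 70,000 dalton protein and a 350 dalton compound, that's 30 units.

A curve that keeps climbing could mean stickiness or a weak site, so report the location as unknown. Name the region to your supervisor when you have saturable binding that depends on it, or a structure showing the molecule there.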